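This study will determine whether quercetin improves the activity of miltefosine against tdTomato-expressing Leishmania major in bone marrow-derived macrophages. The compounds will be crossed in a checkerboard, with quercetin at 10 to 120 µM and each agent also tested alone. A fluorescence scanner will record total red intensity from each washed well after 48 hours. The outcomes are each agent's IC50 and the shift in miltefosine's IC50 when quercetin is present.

Flavonol aglycones at tens of micromolar can produce red background in macrophages that survives washing and blank subtraction, masking inhibition. All IC50s involving quercetin will therefore come from parallel Giemsa-stained slides, scoring 200–500 macrophages per culture. We will fit 100 × (1 − treated index/vehicle index) by nonlinear regression, defining the index as percentage infected × mean amastigotes per infected macrophage. Because quercetin's behavior on this scanner is unestablished, scans will qualify only at doses where washed, treated, uninfected cells remain within vehicle variation and infected-well intensity does not rise with dose.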